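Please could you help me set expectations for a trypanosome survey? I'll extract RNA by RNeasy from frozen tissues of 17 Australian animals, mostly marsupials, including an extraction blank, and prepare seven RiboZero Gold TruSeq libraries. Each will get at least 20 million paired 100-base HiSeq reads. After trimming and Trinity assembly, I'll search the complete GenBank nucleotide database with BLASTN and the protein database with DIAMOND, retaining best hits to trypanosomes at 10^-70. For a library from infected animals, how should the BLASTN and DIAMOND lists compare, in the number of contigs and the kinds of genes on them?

RiboZero Gold removes ribosomal RNA using probes designed for mammals. Trypanosome rRNA is divergent enough that much of it should escape, and it makes up most of the parasite's RNA. Parasites usually contribute only a tiny share of a tissue sample, so their rRNA can assemble well while most of their messenger RNAs receive only scattered reads.

BLASTN can recognise both kinds of transcript, whereas DIAMOND needs a translated protein match. Your cutoff requires very roughly 150 to 200 nearly identical bases for BLASTN, or well over 100 conserved amino acids for DIAMOND. Protein searching tolerates divergence better, but that helps only when coding contigs are long enough.

Could the large host background generate false matches? Sequencing errors won't turn host RNA into a long trypanosome-like sequence, and because you search complete databases, conserved host genes will find better matches among vertebrates. An occasional chimera or mislabelled entry could affect a contig, but would not produce a consistent set of parasite genes or change the overall comparison.

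Expect BLASTN to give the longer list, dominated by 18S and large-subunit rRNA. The trypanosome large subunit is naturally split into several pieces, and Trinity may report variants, so one infection can yield many contigs. As a rough guess, think of a few to some tens per positive library, depending heavily on parasite load.

DIAMOND should return fewer, and possibly none in light infections. Its hits should be mostly highly expressed, conserved genes such as tubulins, heat-shock proteins, elongation factors and ribosomal proteins, many of which will also appear under BLASTN. A heavy infection would expand this list and narrow the gap. Clear rRNA hits with an empty DIAMOND list are entirely consistent with a real infection.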